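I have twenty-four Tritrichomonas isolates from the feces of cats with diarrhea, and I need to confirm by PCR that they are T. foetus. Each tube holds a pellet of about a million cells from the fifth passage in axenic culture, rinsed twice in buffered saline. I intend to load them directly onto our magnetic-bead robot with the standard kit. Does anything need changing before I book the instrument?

Treating these tubes as stool would add a hazardous step for no benefit. When cat feces themselves enter a bead extraction, inhibitors can delay almost every PCR, and it is worth washing 100 mg in 2:1 chloroform:methanol and extracting the dried solids. Your cells have been passaged in axenic culture and rinsed, so no fecal material remains to be removed. Resuspend the pellets in lysis buffer and run the standard program. Include your usual extraction blank, no-template control and positive control, and interpret the results normally.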